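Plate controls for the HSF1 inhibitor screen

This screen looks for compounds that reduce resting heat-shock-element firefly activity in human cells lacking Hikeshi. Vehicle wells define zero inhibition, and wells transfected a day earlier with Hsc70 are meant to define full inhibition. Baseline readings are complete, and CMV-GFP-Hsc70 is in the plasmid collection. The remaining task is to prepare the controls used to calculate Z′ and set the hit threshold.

1. Build the positive control from Hsc70 with a classical nuclear localization signal, which bypasses Hikeshi. The stock version stays largely cytoplasmic and will probably raise luminescence, inverting your inhibition scale.
2. Titrate and image both versions first, since evidence for that rise is limited.
3. Normalize to parallel wells expressing the same luciferase constitutively, because stranded chaperone may stabilize the enzyme itself.
4. Set Z′ and thresholds only after the control lowers both light and DNAJB1 mRNA, as light alone cannot establish repression.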